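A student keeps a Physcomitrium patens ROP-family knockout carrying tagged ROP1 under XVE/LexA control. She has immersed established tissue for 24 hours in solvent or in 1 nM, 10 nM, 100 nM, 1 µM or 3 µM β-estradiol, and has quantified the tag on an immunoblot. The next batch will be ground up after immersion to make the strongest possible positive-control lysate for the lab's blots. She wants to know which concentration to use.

Choose the lowest dose on the upper plateau of the existing series, as in any routine induction. The reason follows from how the signal arises.

Estradiol at concentration c activates XVE, which drives transcription and yields an amount of protein P(c). Within the blot's linear range, tag signal divided by total protein loaded is S(c) = kP(c), where k is constant. Maximizing S therefore maximizes P.

A developmental process, by contrast, returns when P crosses some threshold. Several thresholds can be crossed below 1 nM, at doses only twofold apart. When the aim is to rank processes, tenfold steps can jump over them, and close spacing from 0.02 to 1 nM becomes necessary.

Here the tissue becomes control lysate, so no developmental threshold enters the decision. Only the top of the curve matters, and broad steps locate it adequately. Her series already includes 1 µM, which some lines need for maximal induction. She should compute S for each lane, take the lowest dose matching the maximum within replicate variation, and immerse the batch for 24 hours.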